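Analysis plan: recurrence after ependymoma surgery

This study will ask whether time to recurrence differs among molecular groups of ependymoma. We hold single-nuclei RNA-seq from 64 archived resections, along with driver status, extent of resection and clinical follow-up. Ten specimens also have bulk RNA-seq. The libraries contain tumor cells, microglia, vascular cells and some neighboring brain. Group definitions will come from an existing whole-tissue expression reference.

Group labels will be derived from neoplastic nuclei only. Recovered nuclei need not mirror each cell type's share of bulk RNA, so pooling them all could misplace tumors rich in brain or microglia. Those errors would carry into the recurrence estimates.

We will identify neoplastic nuclei from markers and inferred copy number, then sum their raw counts per tumor without integrating by patient. Profiles will be quantile-normalized to the log-scale reference, corrected for platform while preserving driver effects, and centered on the reference's scale using its variable genes. Labels will come from neighbors in its fixed embedding.

Because support for this construction is mixed across laboratories, we will compare it with all-nuclei profiles in the ten paired specimens before examining outcomes. Unless that check favors pooling, neoplastic-only calls will settle disagreements. Samples with few neoplastic nuclei will be resampled and left unassigned if unstable.

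The locked labels will then enter a Cox model adjusted for extent of resection. A sensitivity analysis will add neoplastic fraction as a covariate.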